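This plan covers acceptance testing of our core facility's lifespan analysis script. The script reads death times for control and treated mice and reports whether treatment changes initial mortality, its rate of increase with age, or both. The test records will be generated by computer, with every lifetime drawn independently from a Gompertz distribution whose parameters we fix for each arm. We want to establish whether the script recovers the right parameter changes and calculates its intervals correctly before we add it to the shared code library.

We will use ordinary maximum likelihood fits and read their tests and intervals at face value. With living animals, that reading can mislead. Husbandry and population makeup shift the timing of deaths, slope and baseline compensate, and one cohort's intervals leave out the variation between cohorts. Our records come from a fixed, homogeneous generator that matches the fitted model. The two estimates will still be correlated, but sampling is their only source of variation, and the standard errors account for it.

1. We will define four scenarios: no effect, reduced baseline a, reduced slope b, and both reduced. Controls will have a = 0.001 per month and b = 0.2 per month. Reductions will halve a or multiply b by 0.8.
2. For each arm we will generate 500 lifetimes as t = ln(1 − (b/a)·ln(U))/b, where U is uniform between zero and one. All will be marked as deaths, and random seeds will be saved.
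3. We will run the script and compare it with the reference call `flexsurvreg(Surv(t, event) ~ arm, anc = list(shape = ~arm), data = sim, dist = "gompertz")`. Estimates of Δlog(a) and Δb should agree to numerical tolerance.
4. A parameter will be scored as changed when the 95% interval for its treatment effect excludes zero.
5. We will repeat each scenario 1,000 times and record bias, interval coverage, detection rate and convergence failures.
6. The script will pass if bias is small relative to the standard error, coverage is near 95%, and each unchanged parameter is flagged about 5% of the time. Departures of more than about two percentage points will prompt inspection of time units, parameter scales and optimizer settings.

The acceptance record will state that the script estimates and tests Gompertz parameters correctly when the model holds, provided all four scenarios pass.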